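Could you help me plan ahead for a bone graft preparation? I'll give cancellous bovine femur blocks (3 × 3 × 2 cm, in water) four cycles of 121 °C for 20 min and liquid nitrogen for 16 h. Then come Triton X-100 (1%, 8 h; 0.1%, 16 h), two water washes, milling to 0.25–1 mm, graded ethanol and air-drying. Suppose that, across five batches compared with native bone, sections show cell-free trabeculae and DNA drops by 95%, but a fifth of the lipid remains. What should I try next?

Heating melts marrow fat and freeze-thawing ruptures cells, but the released fat still has to leave the pores. Triton X-100 disperses membranes well, yet has limited capacity for bulk triglyceride, especially in the centre of a 2 cm thick block. Aqueous ethanol also dissolves triglyceride poorly, and absolute ethanol is only moderately effective. Good cell and DNA removal with some fat left behind is therefore a reasonable outcome.

I would next add a dedicated defatting step after milling, when solvent has to penetrate only half a millimetre at most. Keep the earlier stages, since they are removing the cells. After ethanol dehydration, agitate the granules in acetone, starting with roughly 10–20 mL per gram and three changes of an hour each. Rinse in fresh ethanol and dry thoroughly. Supercritical carbon dioxide is a good alternative if you have access to it.

Split each batch between the current and modified processes, and compare lipid per gram of dry bone. Then confirm that the defatted granules are cytocompatible before adopting the change.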